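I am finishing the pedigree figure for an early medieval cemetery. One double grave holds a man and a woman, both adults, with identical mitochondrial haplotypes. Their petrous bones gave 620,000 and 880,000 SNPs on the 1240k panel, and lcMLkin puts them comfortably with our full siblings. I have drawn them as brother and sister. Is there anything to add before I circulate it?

You could be drawing a mother beside her son. lcMLkin can cluster parent and child with siblings even at this coverage, so check all your first-degree pairs.

Impute each person with GLIMPSE and inspect ancIBD segments over 12 cM. Also plot smoothed pseudo-haploid mismatch along the chromosomes. Mother and son share nearly all the autosomes in a few long segments, with mismatch steady at 0.75 times the unrelated rate. Siblings share about three quarters, with stretches at 0.5, 0.75 and 1 times that rate. Follow the checks if they agree, and otherwise mark the type unresolved.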